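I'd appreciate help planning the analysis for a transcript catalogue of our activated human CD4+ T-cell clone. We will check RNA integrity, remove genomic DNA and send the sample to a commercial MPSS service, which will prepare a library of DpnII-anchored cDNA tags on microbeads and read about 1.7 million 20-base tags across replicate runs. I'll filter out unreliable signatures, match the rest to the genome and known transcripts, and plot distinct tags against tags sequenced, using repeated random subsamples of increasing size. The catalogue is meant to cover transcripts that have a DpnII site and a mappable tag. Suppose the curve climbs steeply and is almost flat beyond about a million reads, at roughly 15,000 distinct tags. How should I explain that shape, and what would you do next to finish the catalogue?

I start with what this curve assumes. Rarefaction comes from ecology, where each individual is drawn from the community itself, so a plateau suggests that few species remain unseen. Here the reads come from a bead library, separated from the RNA by reverse transcription, digestion, ligation, cloning, amplification and bead loading. I can only equate the two if those steps preserve the diversity of the sample.

What should the RNA itself give? An activated T cell holds roughly a few hundred thousand mRNAs, so a transcript at one copy per cell should yield around five reads in 1.7 million. But many transcripts average well below one copy per cell, and alternative polyadenylation adds further tags. I'd expect that tail to keep the curve rising at a million reads. A total of 15,000 tags doesn't reassure me, since several can come from one gene.

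A bottleneck would explain the flattening. If only a few hundred thousand independent molecules survived the narrowest step, many rare transcripts would be lost despite having good DpnII sites, and later reads would just revisit copies of the survivors. That is quite plausible with so many lossy steps. Replicate runs from the same library would agree well, and RNA integrity would reveal nothing.

Filtering could also contribute. If I remove low-count or unreplicated signatures before subsampling, I remove the very tags that keep the curve climbing. I'd replot with mapped singletons retained, allowing for sequencing errors, to see how much this matters.

I'd therefore describe the plateau as saturation of this filtered library, most likely with real, eligible transcripts still missing. More reads from it would add little. I'd make independent libraries from the same RNA, ideally including RNA-seq with molecular identifiers or LongSAGE, and compare only transcripts with a mappable DpnII tag. I'd confirm a sample of the missing ones by RT-qPCR, and call the catalogue nearly complete only when new preparations add few genes.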